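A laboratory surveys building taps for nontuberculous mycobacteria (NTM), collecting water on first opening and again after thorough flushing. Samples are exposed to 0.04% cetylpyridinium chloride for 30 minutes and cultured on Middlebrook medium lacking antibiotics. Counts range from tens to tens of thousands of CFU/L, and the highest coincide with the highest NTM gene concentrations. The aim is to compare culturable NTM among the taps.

Ranking these totals as they stand could put the wrong tap first and overstate its recovered NTM more than tenfold.

Every total T consists of recovered mycobacteria N plus competitors C that escaped treatment. The mycobacterial share is therefore f = N/(N + C). When C is a third of N, f is 75%. Suppose stagnation doubles N but multiplies C by sixty. Then T rises about sixteenfold while f falls to about 9%. Gene concentrations rise as well, so their agreement with T cannot verify f. Heterotrophic plate counts reflect the population supplying C, and thousands per milliliter are a rough warning.

Since N = fT and f varies, estimate it for every tap and flush stage. Choose at least one colony in ten at random, extract by bead beating, and identify by MALDI-TOF with a mycobacterial library and positive control. Resolve unknowns by staining or sequencing. Set f to NTM isolates over isolates analyzed, then report T, fT and the number analyzed.

This estimates only what was recovered. Where fT is small but qPCR is high, flag the culture, because NTM may have been masked.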